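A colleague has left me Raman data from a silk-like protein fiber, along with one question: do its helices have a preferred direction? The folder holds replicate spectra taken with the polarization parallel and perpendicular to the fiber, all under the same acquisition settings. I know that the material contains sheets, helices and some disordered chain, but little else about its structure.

My instinct is to compare the two heights at 1658 cm⁻¹. However, I don't know which helices are present. Both α and 3₁ types contribute there, with opposite preferences when aligned, so equal heights could mean either disorder or two ordered populations offsetting each other. Amide III balances at a different mixture, which gives me a way to tell.

I'll run one fit for both spectra over 1150–1750 cm⁻¹, letting only the peak heights differ and leaving their relative scale intact. Then I'll work out P = (I∥ − I⊥)/(I∥ + I⊥) for 1266, 1241 and 1416 cm⁻¹ as well as 1658 cm⁻¹. Replicates and restarted fits will show me the scatter.

A null at 1658 cm⁻¹ beside definite polarization at 1266 and 1416 cm⁻¹ would indicate aligned helices, likely of both sorts. I can't lean on 1241 cm⁻¹ by itself, as it includes β-sheet intensity. Only well-determined nulls in all four would let me answer "consistent with random." Nobody should assume this masking is common on present evidence, but checking it needs no new spectra.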